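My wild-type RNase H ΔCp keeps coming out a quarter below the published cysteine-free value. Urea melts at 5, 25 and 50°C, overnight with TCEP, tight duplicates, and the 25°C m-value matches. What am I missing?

Assuming this is the E. coli enzyme, my best bet is the 5°C point. Wild type's apparent ΔG plateaus below about 15°C instead of falling, even overnight with TCEP. This probably reflects a departure from two-state behavior. The mechanism is unclear, but it depends on one cysteine, so the cysteine-free protein behaves normally. About 1 kcal/mol extra there would explain your gap. Duplicates would still agree, and three temperatures always fit three parameters.

Add duplicates at 15, 35 and 42°C and fit from 15°C up. If 5°C lies clearly above that curve, exclude it and report the cutoff.

If the gap remains, try these:

- Check equilibration by preparing 15°C midpoint samples from both folded and unfolded protein, and incubating until they agree.
- Refit 50°C with a constrained folded baseline, since a short one biases ΔG. Shorten that incubation too, to limit carbamylation.
- Match the published buffer, setting pH at each temperature.

Failing that, run the cysteine-free protein alongside, because the difference could be real.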